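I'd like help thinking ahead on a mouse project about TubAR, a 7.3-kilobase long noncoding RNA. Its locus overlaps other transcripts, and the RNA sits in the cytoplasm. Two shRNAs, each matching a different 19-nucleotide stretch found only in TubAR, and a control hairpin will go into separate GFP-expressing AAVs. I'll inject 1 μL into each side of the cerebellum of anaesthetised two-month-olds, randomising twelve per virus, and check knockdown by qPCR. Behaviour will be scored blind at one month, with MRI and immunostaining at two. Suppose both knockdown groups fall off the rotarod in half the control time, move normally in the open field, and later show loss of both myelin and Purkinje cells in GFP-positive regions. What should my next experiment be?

Knock TubAR down separately in Purkinje cells and oligodendrocytes to learn which cell type needs it. Your result would be good evidence that TubAR maintains cerebellar neurons, myelin and motor coordination, leaving open which loss comes first.

The overlapping transcripts might seem an alternative explanation, and they would be if you had deleted DNA or blocked transcription. However, shRNAs act mainly on cytoplasmic RNA and leave the locus intact, and your target sequences are absent from those transcripts. Two different hairpins are also unlikely to share an off-target effect, while the control covers injection, virus and hairpin expression. Normal open-field movement argues against general debility.

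Put the same targeting sequences into Cre-dependent, miRNA-based vectors, and use Pcp2-Cre and Plp1-CreER mice with capsids suited to each cell type. Confirm cell-specific knockdown, then assess calbindin, myelin basic protein and rotarod performance at about two, four and eight weeks. If oligodendrocyte knockdown causes demyelination followed by Purkinje loss, the primary defect is glial. If Purkinje knockdown reproduces both, myelin loss is probably secondary to axon degeneration.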